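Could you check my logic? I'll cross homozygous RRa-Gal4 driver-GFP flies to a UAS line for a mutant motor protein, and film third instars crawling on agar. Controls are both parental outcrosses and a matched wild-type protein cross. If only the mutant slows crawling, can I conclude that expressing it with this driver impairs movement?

Yes. This resembles experiments in which a tool misses some of its targets, as an activation reporter misses many activated fibroblasts in freshly injured mouse hearts. Such gaps mislead when you dismiss a cell's role or assume that it contributed.

With RRa-Gal4, one copy can label only the aCC motor neuron at third instar, while two add RP2. Reports conflict, so anyone making a claim about RP2 should keep the driver homozygous and check its labelling.

Your claim, though, rests on a positive result and names no neuron. Missing RP2 could shrink the defect, but couldn't create one. Run the crosses as planned, compare speeds, and report the effect for that genotype.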